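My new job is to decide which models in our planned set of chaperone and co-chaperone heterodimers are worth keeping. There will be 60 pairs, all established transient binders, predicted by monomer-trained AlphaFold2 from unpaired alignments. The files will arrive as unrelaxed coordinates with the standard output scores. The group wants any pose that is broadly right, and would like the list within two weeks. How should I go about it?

The predictions come with their own marks attached, and it's tempting to sort on those. But a program can be about as unsure of a broadly right answer as of a wrong one. I'd do better to ask how the wrong answers look, and measure that.

Here they tend to be two nicely folded chains that barely touch. Whole-model pLDDT would miss that, and even interface pLDDT could cost me medium-accuracy poses that the group wants. The scant contact is probably why interface energy can discriminate better than AlphaFold's confidence.

Raw clashes would swamp the energy, so I'll begin with Rosetta FastRelax, constraining backbone and side chains to their initial coordinates, with ramping off and extra rotamers on. Next comes InterfaceAnalyzer with REF15. I'll provisionally keep cross-interface energies of about −16 Rosetta units or lower, even where confidence is middling. Other groups have had uneven results, so the first week goes to similar solved complexes, checking whether energy really beats interface pLDDT and where my cutoff belongs.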